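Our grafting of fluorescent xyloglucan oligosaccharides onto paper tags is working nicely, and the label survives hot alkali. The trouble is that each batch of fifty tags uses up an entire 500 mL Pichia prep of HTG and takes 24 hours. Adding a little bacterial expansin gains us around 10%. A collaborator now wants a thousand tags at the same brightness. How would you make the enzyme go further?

I'd add BSA at about 1 mg/mL, if it isn't already there. HTG is readily lost by adsorption to paper and plastic, and a cheap blocker keeps more of it working.

After that, I'd try these in order.

- Mercerise the paper if it is untreated, because cellulose II is a much better donor. Soak it overnight in 6 M NaOH, rinse to neutral and dry it before cutting, as it shrinks.
- Reuse the liquid on fresh tags, topping up the fluorescent oligosaccharide and replacing only the activity lost.
- Use just enough liquid to wet the tags, sealed against evaporation, and extend the incubation to 48 or 72 hours if labelling keeps rising.
- Test two and four times the acceptor concentration, in case it is limiting.

Start with a few tags at full, half, quarter and one-tenth enzyme, with and without BSA, on both papers. Compare brightness with your current tags after the hot alkali wash, including a blank without enzyme.

Expansin may help more away from HTG's optimum of about pH 5.5, so also try pH 4.5 and 6.0 with and without it. HTG itself is slower there, so drop the expansin unless those tags clearly outshine ones made at 5.5.

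At present you need twenty preps, so a fourfold saving brings that to five. If the gains fall short, a high-density Pichia fermenter run is the practical fallback. Either way, pool the enzyme first so that all thousand tags match.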